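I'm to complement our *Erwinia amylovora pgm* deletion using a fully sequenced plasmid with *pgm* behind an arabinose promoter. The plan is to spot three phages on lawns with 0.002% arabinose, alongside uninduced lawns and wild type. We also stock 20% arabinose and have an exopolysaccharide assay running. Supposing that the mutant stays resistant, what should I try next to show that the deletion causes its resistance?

Most people would suspect a cloning error, but the sequencing takes care of that.

My instinct would be to go up to 0.2% arabinose. Yet that turns up the switch as well as the thing switched, and if the switch acts on the readout, success will arrive whether or not the gene contributes. I remember the malaria parasite reporters in which TetR, supposedly just an anchor holding test domains on DNA, drives expression unaided. Inactive domains look good until someone tests the bare anchor.

My equivalent of the anchor is the sugar. More of it might bring plaques, and I'd declare a plasmid working when it might be making no useful protein. Wild type, sensitive on either medium, would give no warning.

At 0.2%, arabinose alone reverses this mutant's resistance to some phages. I can't argue that away from the lack of an obvious bypass, or with our assay, because infection returns without measurable exopolysaccharide recovery. A little receptor may be enough.

So I'll raise the dose only with an empty-vector mutant beside the construct and wild type, titrating each phage with and without sugar. If the empty vector stays resistant and the construct doesn't, I have complementation. If it's partly rescued, I'll claim only the additional gain. If they match in sensitivity, I'll reclone *pgm* with its own promoter.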